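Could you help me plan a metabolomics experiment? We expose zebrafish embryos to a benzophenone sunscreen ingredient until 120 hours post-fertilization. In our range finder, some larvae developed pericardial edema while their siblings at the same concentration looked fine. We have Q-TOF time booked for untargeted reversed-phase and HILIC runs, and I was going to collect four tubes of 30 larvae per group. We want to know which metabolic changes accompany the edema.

Make each replicate a single larva whose appearance you have recorded. On a sensitive Q-TOF, one can give as many quality-filtered features as ten. Your tubes of 30 may add no coverage, and they would blend swollen larvae with siblings that can resemble controls.

1. Results are mixed between labs, so first compare filtered counts from one, two and ten larvae. Check precision and your priority metabolites too. Pool only if singles clearly lose something you need.
2. Pick about three concentrations giving 1–20% lethality, allowing for severe sublethal effects such as failed hatching.
3. Expose about 16 embryos per concentration in separate wells, with same-clutch vehicle controls. Score and freeze survivors individually, then select 8–12 per condition, with and without edema.
4. Freeze-dry each, bead-mill in 500 µL of 80% isopropanol and centrifuge. Start with injections of 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
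5. Combine spare controls into a technical reference diluted to one larva equivalent. Give every batch blanks, about five reference aliquots and a 50–200% dilution series.
6. Keep features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. You may lose over nine tenths of the raw features.
7. Divide intensities by the batch's reference median, then by the same-clutch control median.

Label each larva's phenotype on a principal component plot. Edema may dominate the first components, so look for treatment patterns in later ones. Count increased and decreased features at each concentration. If increases dwindle while decreases climb alongside severe delay, suspect general toxicity and interpret a lower concentration. You will learn what accompanies edema, but not which came first.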